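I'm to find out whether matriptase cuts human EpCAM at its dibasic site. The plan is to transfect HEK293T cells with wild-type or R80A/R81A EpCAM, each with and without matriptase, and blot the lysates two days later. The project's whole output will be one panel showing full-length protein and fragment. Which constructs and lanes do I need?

The double alanine makes me pause, because I know what it does in a mouse. Homozygotes have a badly leaking gut and die at two to three weeks, much like knockouts, even though the protein is plentiful and reaches the membrane. If I were making an animal, I would choose R80Q or R80L and compare it with Epcam and intestinal matriptase knockouts before any rescue cross.

But my experiment ends with a lysate. Nothing depends on the mutant keeping an intestine intact, and I won't be claiming that it functions normally. I only need to see whether removing the site prevents the cut, and R80A/R81A blocks detectable cleavage in these cells. Removing both arginines also keeps the protease from using the neighbor, which suits my question.

I need the four planned conditions, an empty-vector lane and a loading control. I'll check that both EpCAM constructs are expressed comparably and that matriptase is present, so that a missing fragment means something. I'm going ahead with R80A/R81A.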